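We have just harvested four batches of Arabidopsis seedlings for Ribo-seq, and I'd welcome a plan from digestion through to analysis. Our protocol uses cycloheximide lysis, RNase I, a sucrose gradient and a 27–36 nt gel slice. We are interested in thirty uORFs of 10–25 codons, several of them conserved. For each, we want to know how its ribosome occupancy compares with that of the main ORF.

Plant ribosomes leave two sizes of footprint: roughly 28–36 nt when the A-site is filled, and 21–25 nt when it is inferred to be empty. Both occur with cycloheximide. The smaller kind is usually a minority, but can reach about half, and can be enriched near starts. Evidence from just one lab adds stops and 5′ leaders. Your uORFs contain little else, so your slice would probably undercount them relative to main ORFs, while still giving periodic, reproducible data.

1. Titrate RNase I so that the gradient retains monosome and disome peaks. Ribosome pairs accumulate at many conserved uORF stops, and your protocol discards them too.
2. **Cut about 20–38 nt from the monosomes.** This is the essential change. Also take 50–75 nt from the disomes.
3. For every read length, map both ends around stop codons. Define short and long classes that have matching 5′ ends and 3′ ends about 8–12 nt apart.
4. Test the short class for periodicity. Normalize each class on its own, and look for relative short-read enrichment at starts, across roughly the first 25 codons and at stops. A small short-read peak does not signal failure.
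5. Calculate reads per codon for short, long and combined classes on every uORF and main ORF. The combined ratio equals the long-only ratio × (main ORF long fraction ÷ uORF long fraction). Hypothetical fractions of 0.9 and 0.75 would raise it by a fifth.
6. Keep disomes in a separate analysis. At stops, expect their 5′ ends about 30 nt upstream of the monosome 5′ end for collided pairs, or 33 and 36 nt for gaps of one and two codons.

Treat steps 4 and 5 as your test of whether this applies to your seedlings. The picture varies between labs, and the uORF bias lacks a direct test and could be small. Individual uORFs may also differ, especially those stalling ribosomes with filled A-sites.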